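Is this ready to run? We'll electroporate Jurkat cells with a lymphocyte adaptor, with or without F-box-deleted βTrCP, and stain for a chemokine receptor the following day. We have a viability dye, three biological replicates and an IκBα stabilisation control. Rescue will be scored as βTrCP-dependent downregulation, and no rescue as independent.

Your scoring treats a blocker's failure as decisive, although its effectiveness is checked on a different substrate. Interference can vary from target to target, so IκBα could pass while a dependent receptor is filed as independent.

The construct has this unexplained blind spot with HIV-1 Vpu in 293-derived cells, and raising the dose doesn't cure it. Whether it extends to Jurkat cells and your adaptor is unknown.

Run the experiment, but change "independent" to "undetermined". To resolve that outcome, make a sequence-verified knockout of both βTrCP paralogs and return each on its own, since they may not be equivalent. If the ligase is needed, downregulation should shrink in the knockout and come back with the right paralog. Where a ligase-binding mutant exists, compare it with wild-type adaptor in all four lines. Expect them to look alike in the knockout only if the mutation spares the adaptor's other relevant partners.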